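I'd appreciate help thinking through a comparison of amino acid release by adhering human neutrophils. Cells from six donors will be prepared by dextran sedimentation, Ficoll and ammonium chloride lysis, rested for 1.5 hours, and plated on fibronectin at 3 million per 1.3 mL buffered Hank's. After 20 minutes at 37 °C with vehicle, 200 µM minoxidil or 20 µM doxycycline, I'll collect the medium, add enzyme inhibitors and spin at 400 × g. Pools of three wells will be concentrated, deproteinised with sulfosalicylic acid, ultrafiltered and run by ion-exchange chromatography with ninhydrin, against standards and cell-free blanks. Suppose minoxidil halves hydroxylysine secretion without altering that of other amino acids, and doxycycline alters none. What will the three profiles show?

The main thing that could blur this comparison is leakage from damaged cells, since the analyser cannot tell leaked amino acids from secreted ones. Three million neutrophils occupy roughly a microlitre, so a few percent lysis could contribute around a nanomole of taurine, which they hold in abundance, and smaller amounts of other amino acids. To hide a halving, however, leakage would have to supply hydroxylysine on a scale comparable to secretion, and free hydroxylysine is not expected to be a major cytosolic store. Twenty minutes with these drug concentrations is unlikely to kill many cells, the spin is gentle, and handling damage is shared by all three arms from each donor. Substantial drug toxicity would also raise many peaks together, which would be easy to recognise.

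Ammonium left from red-cell lysis is another possibility, because it reacts with ninhydrin and elutes among the basic amino acids. It would need to be abundant enough to overlap hydroxylysine. Normal washing and transfer into fresh Hank's should remove nearly all of it, and your standards will show the separation.

You should therefore see essentially matching vehicle and doxycycline profiles, and a minoxidil profile with hydroxylysine at about half the vehicle level after blank subtraction and the other peaks unchanged. If hydroxylysine resolves as two diastereomer peaks, sum them. Expressed as a percentage of total amino acids, the others would rise slightly with minoxidil simply because the total falls, so compare amounts per million cells within each donor.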